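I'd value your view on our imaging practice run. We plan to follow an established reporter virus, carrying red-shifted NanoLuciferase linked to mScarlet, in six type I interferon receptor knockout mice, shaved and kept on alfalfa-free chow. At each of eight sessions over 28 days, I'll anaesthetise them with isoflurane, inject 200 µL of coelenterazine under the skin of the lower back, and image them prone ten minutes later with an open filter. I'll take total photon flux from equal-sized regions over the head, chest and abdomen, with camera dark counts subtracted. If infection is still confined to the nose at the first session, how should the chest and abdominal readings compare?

Suppose the first images suggest abdominal spread although infection is confined to the nose, and every precaution appears to have worked. The light must come from something those precautions cannot detect. Dark subtraction removes camera background, shaving improves transmission, and alfalfa-free chow reduces dietary glow. None measures light from the substrate itself.

Coelenterazine oxidises and emits light without luciferase, a reaction promoted by albumin and reactive oxygen species. Ten minutes after a 200 µL subcutaneous injection, much of it remains in a concentrated depot. In a prone mouse, that depot faces the camera beneath thin, shaved skin, within or beside the abdominal region, and the open filter accepts its emission. The glow may be weak beside a strongly infected nose, but it only has to exceed the very low background of an uninfected trunk, which is likely.

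Circulating substrate and scattered nasal light could also raise the chest reading. However, that substrate is diluted and mostly deeper, and nasal spill should be small with well-separated regions, so neither is likely to match the depot.

The abdomen should therefore read higher than the chest, which should stay near background, even with no virus in either. The excess should centre on the injection site and could be mistaken for dissemination at every session. The practice run should include uninfected mice given the same substrate and imaged identically to measure its size. The depot should then be excluded from the regions or moved outside them. A spot that follows the injection site would confirm the artefact.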